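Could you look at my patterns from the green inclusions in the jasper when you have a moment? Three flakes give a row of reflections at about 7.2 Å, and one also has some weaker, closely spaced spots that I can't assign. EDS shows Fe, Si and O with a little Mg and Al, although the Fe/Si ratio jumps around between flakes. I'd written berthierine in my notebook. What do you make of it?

From your description, I'd favour greenalite, though I don't have the patterns themselves to check. The 7.2 Å row indicates a serpentine-type layer, but berthierine needs substantial Al, and you have only a little. Greenalite is also nearer 7.2 Å, against roughly 7.05 to 7.1 Å for berthierine, although that difference is within ordinary calibration error.

The closely spaced spots could be your best evidence. Greenalite has a modulated tetrahedral sheet, which produces satellites corresponding to a repeat of roughly 23 Å in the plane of the layers. Measure their separation (expect about 0.43 nm⁻¹) and direction. If they instead fall halfway between the basal spots, you have a 14 Å repeat, suggesting chamosite or two-layer stacking. Double diffraction from overlapping quartz or another flake can also mimic satellites, so check that they persist where the flake is on its own.

The jumping Fe/Si ratio probably reflects varying amounts of quartz in the beam, perhaps with some hematite. Greenalite should give an atomic (Fe + Mg)/Si of about 1.3 to 1.5. Al/Fe is more useful here because quartz doesn't affect it: expect well below 0.1 for typical greenalite and several tenths or more for berthierine. You can check that in your existing spectra today. If clean flakes consistently give Fe/Si well above 2, consider cronstedtite.

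Next session, calibrate on adjacent quartz and record images and low-dose patterns before doing EDS. If quartz overlaps a flake, illuminate the area at ordinary imaging intensity until the quartz spots fade, trying a spare flake first. At 200 to 300 kV quartz usually amorphizes before greenalite, so its double diffraction vanishes while true satellites stay put. Look for the 7.2 and 23 Å repeats together in edge-on flakes, and include a flake viewed face-on, where greenalite should show hexagonal arrays of satellites around the main spots. For now, I'd change the notebook to "7 Å Fe-rich serpentine, probably greenalite".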